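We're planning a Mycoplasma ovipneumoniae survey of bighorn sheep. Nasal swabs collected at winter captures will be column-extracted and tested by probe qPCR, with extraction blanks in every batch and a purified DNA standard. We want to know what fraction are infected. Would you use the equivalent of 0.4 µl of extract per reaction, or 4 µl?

Many would worry first about contaminated reagents, but your blanks will watch for that. My concern is that a larger helping of extract also delivers more of its impurities, which can disable detection. DNA prepared from blood cultures, for instance, can rapidly kill a sequencer's pores, probably through carried-over contaminants. If nasal material similarly hampers your PCR, you will underestimate prevalence.

I lean towards the smaller input. In domestic sheep, diluting column-purified nasal extracts tenfold can yield severalfold more positives. Your host and probe chemistry differ, so check by running 4 µl of every extract both neat and at 1:10. If the wells lie about 3.3 cycles apart and dilution rescues none, use neat. Also seek nasopharyngeal swabs, since in domestic sheep they are richer in target and less inhibitory, while even diluted nasal extracts can miss most carriers.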